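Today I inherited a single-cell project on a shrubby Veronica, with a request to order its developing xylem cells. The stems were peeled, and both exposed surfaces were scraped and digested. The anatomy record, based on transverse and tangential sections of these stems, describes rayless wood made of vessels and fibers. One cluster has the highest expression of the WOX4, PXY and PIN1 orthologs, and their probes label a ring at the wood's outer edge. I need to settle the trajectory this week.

I'll root the trajectory in the WOX4/PXY/PIN1 cluster and let it run toward vessels and fibers.

That choice would worry me in debarked poplar. There, most initials are lost, and differentiating rays can top the ranking for these genes. Even in situ staining can mislead, because rays pass through the youngest wood. I would then need whole transcriptomes of microdissected rays, vessels and fibers before deciding on direction. Reports of that problem vary between labs, so it is something to check in the material at hand.

Here the sections have already answered the question. These stems have no rays, so there is no ray population to mistake for progenitors. Scraping the bark side also gave us a good chance of capturing real cambium. I have no reason to add microdissection for this purpose.

I'll compute pseudotime as usual and check that meristem genes decline while secondary-wall genes increase along both branches. I'll describe the result as an inferred order, since we haven't traced lineages.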